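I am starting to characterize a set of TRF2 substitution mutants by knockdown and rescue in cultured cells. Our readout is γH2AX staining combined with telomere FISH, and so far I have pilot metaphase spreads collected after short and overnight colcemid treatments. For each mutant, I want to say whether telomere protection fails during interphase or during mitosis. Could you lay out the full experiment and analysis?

The customary analysis calls foci at 2 h of colcemid inherited and calls the rise by 24 h mitotic, but it relies on a lag that your mutations may change. Mitotic deprotection ordinarily needs about four hours of arrest, and a single TRF2 substitution can apparently bring it forward. Up to the whole 2 h excess could then be wrongly assigned to interphase. You therefore need direct interphase counts for every allele.

1. Set up control, knockdown plus vector, wild-type rescue and mutant rescue lines. At phospho-sites, include alanine and aspartate versions. Opposite effects support regulation by phosphorylation, while matching defects may just mean that neither change is tolerated.
2. In each of three biological replicates, count γH2AX-positive telomeres in 45 untreated interphase nuclei, 15 metaphases after 2 h of 100 ng/mL colcemid, and 30 metaphases after 24 h.
3. Verify that knockdown increases interphase foci and that wild-type rescue suppresses them. Without this, clean mutant nuclei tell you nothing.
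4. For each assay and replicate, take the mutant mean minus the wild-type rescue mean. Never subtract nuclei from spreads, which differ in detection and in resolving sister telomeres.
5. Read the three excesses together. An interphase excess means the early foci may be at least partly inherited. A 2 h excess with normal nuclei indicates accelerated mitotic deprotection, and the later rise captures only part of the mitotic damage. An excess confined to 24 h means prolonged arrest is still needed, so ordinary subtraction is reasonable.
6. Use the control line to define the normal arrest response. Overexpressed wild-type TRF2 suppresses foci even at 24 h, so a mutant above it may simply allow that response.

Early onset is inferred from fixed cells and few alleles, so classify each mutant in your own system. If you must exclude a brief late-G2 defect, score G2 nuclei and add shorter arrests.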